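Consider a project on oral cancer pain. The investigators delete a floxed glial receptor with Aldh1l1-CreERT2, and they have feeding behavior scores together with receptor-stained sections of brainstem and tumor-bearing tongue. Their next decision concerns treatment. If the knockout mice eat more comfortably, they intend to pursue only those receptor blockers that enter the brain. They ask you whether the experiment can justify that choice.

That choice depends on where the receptor disappeared. You know this line as an astrocyte driver, but Schwann cells in tumor-bearing tongue also express Aldh1l1. If they make the receptor, expect less in those nerves, although we cannot yet say how much less. So outline the nerves independently and compare glial staining, mouse by mouse, against tamoxifen-treated Cre-negative littermates. Relief might originate in the tongue, the ganglion or the brain. Before discarding drugs that act only peripherally, locate the effect with a second driver or local receptor blockade.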